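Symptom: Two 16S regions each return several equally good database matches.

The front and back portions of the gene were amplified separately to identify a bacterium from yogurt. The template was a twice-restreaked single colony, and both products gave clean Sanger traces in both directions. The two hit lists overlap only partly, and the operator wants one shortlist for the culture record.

Keep the references that match both sequences. Retrieve all tied hits for each region, confirm that the entries cover both stretches, and record those common to the two lists. If several remain, report them all.

Combining regions can widen a shortlist when a mixture model fits community read counts, because amplification bias and erroneous reads draw in additional references. That situation calls for comparing single-region and joint fits. Here, one purified organism supplied two clean sequences and no counts are being fitted, so requiring both matches can only preserve or shorten the list.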